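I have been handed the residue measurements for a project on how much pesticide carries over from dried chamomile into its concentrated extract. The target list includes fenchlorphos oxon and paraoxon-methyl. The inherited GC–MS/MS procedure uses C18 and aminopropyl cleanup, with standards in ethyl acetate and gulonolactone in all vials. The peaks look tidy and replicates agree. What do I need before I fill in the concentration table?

I would expect oxons to read high, but these two can read about half their true level against solvent standards. Gulonolactone combined with matrix may itself suppress them, though that is unproven and I need to check chamomile.

I will spike cleaned extract and run it beside equivalent solvent standards, in triplicate, with and without protectant. A blank-subtracted response well below the standard's means suppression. In that case I will try protectant-free injections for these two, keeping gulonolactone wherever it helps. Fresh pre-extraction spikes must then recover 70–120%, with RSD at most 20%.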